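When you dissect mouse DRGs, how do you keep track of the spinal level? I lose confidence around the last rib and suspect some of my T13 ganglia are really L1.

I anchor on the joint where the last rib meets the spine. Thoracic and lumbar ganglia sit just caudal to the vertebra they are named for, so T13 lies in the foramen between the last rib-bearing vertebra and the first ribless one. The likeliest reason you would take L1 instead is that the rib slopes caudally, so its shaft lies alongside the next level. Always follow it back to its head.

Remove the column with about 5 mm of each rib attached and the pelvis still on. Clear the muscle, look carefully for the small last rib, and mark its vertebra with tissue ink or an insect pin before you hemisect or do the laminectomy. Then collect in order, one side at a time, into a labeled plate. Leaving the other side intact gives you a reference if you lose count.

The quickest check is to follow the nerve before cutting it, because the T13 nerve runs just beneath the last rib. For a second check, trace the sciatic nerve back to the spine. Its main contributors in mice are usually L3 and L4, both large ganglia, with a smaller contribution from L5. Counting upward from L3 should bring you to the same T13.

If those disagree, suspect a broken rib or anatomical variation. Some mice have a rudimentary thirteenth rib or an extra one on L1, sometimes on just one side. They can also have five or six lumbar vertebrae, so counting from the pelvis alone is unreliable. Your fallback is to count ribs down from T1, which is worth doing in the next few animals anyway to learn your strain's pattern.

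You probably can't reassign the ganglia you have already collected by appearance, so label doubtful ones T13/L1. For visceral afferent work, pooling those two levels is common and may cost you nothing. From now on, a photograph of each marked column will let you settle doubts afterward.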